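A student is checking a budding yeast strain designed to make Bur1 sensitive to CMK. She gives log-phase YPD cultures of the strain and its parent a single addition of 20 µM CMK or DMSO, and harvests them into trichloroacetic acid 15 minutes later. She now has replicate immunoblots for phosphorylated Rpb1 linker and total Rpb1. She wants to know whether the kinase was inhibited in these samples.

Compare the bands as usual.

**1. What should she calculate?** She should divide phosphorylated by total Rpb1, then compare CMK with DMSO. A drop confined to the engineered strain indicates inhibition.

**2. When would one dose mislead?** Liquid cultures can start recovering within one cell cycle. Longer tests need dilute spots on 10 µM CMK agar, or verified redosing every 20–30 minutes.

**3. Does that matter here?** No, her 15-minute harvest precedes recovery. Labs disagree about the rebound, so she should run a time course before using later harvests.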